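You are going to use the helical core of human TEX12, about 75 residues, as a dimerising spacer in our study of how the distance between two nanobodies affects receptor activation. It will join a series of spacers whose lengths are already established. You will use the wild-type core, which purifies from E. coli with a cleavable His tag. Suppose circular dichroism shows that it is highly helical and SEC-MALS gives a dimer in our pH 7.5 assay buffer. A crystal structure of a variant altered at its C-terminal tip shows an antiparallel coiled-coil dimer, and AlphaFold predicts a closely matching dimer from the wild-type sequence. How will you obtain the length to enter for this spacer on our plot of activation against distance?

The core has about 75 residues, and a continuous helix rises about 0.15 nm per residue, so an antiparallel coiled coil would span roughly 11 nm. The easy course is to measure between the nanobody attachment sites in the crystal structure and enter that number, since helicity, stoichiometry and prediction all seem to agree.

If that point later proved misplaced, what would have caused it? A different oligomer is unlikely, because SEC-MALS gives a dimer in the assay buffer. Extensive unfolding conflicts with the circular dichroism, and the tag can be removed. Frayed ends would shift the length only modestly. A large error would require the wild type to form a helical dimer of a different shape.

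Nothing in hand excludes that. If each chain folded back on itself to make a four-helix bundle, the dimer would have the same mass and nearly the same helicity at about half the length. The only experimental evidence for a rod comes from a variant. In an antiparallel dimer the altered tip lies beside the partner's opposite end, and it could affect which packing is favoured. The change may even have allowed crystallisation by stabilising one conformation. AlphaFold adds little independent support, because it is often insensitive to a few substitutions and may have learned from that very structure.

A compact wild type is only a risk, but it is a credible one, and it bears directly on the quantity being plotted. A twofold error could move this spacer past its neighbours and create a false feature in the activation curve. Solution scattering would readily distinguish shapes so different.

I will obtain the length by SEC-SAXS on the tag-cleaved wild-type core in the assay buffer, comparing its scattering curve and pair-distance distribution with those calculated from the crystal dimer. I will enter the attachment-site separation from a model that fits those data, with wider error bars if the particle is compact, since its termini need not lie at its extremes. I am confident this will settle the overall shape, and too unsure of the crystal length to plot it beforehand.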